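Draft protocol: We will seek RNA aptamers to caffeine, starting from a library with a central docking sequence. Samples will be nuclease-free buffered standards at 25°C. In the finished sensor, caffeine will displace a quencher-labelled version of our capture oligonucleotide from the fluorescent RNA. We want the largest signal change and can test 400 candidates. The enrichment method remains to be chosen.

Comments: RNA degradation is the obvious concern, but these samples contain no nucleases.

Seeking the very best performer through a hybridisation step also invites caution, since such steps exclude molecules that pair poorly. Capture-SELEX discards aptamers that bury their docking sequence, which can cost a riboswitch project its strongest regulator and justifies a parallel column selection there.

That loss matters only if the discarded molecules could do the job. Your sensor requires pairing with that very oligonucleotide, so an RNA that cannot dock cannot report. Use capture alone.

1. Run about seven rounds, eluting for five minutes with roughly 100 µM caffeine.
2. Stop once elution has clearly risen for two rounds.
3. Rank candidates by fluorescence change.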